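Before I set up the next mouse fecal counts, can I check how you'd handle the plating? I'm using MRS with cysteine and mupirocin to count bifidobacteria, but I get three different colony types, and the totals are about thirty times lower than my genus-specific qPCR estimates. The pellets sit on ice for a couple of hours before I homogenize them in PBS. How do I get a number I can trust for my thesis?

I'd fix the sample handling and identify those colony types, then report CFU and qPCR separately. They needn't agree, because qPCR also counts dead cells.

- Check the qPCR conversion first. Bifidobacteria typically carry two to five 16S copies, and supercoiled plasmid standards can inflate estimates further.
- Limit oxygen exposure. Weigh fresh pellets and homogenize within about 15 minutes in pre-reduced PBS with 0.05% cysteine, mixing thoroughly to break up clumps.
- Plate duplicate dilutions on pre-reduced agar with 0.05% cysteine and 50 mg/L mupirocin. Incubate anaerobically at 37°C for 72 hours and count plates with 30 to 300 colonies.
- Identify about five colonies of each type by 16S sequencing or MALDI-TOF, and count only confirmed types. Mupirocin lets some other gut bacteria through, while one bifidobacterium can give several morphologies.

Before the real experiment, split pellets from three mice between immediate processing and your usual routine, plating both on your MRS and on TOS propionate agar with mupirocin. That separates handling losses from medium effects. Also spike a sample with a known count of a cultured strain to measure recovery.

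If recovery is good and a gap remains, dead or unculturable cells are the likely explanation. Report confirmed log CFU per gram with your detection limit, and note any change of method from earlier cohorts.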